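Solution NMR is used to learn what the brain pigment neuromelanin contains. Little pigment dissolves, so trace compounds riding on the pellet look like major components. A solvent blank misses them, but successive extracts show them fading. A control that lacks the sample cannot reveal what clings to it.

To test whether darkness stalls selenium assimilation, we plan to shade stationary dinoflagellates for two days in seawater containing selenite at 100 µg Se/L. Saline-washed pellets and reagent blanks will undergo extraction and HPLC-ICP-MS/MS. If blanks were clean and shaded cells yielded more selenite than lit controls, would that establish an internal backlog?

The cases line up as follows:

- The algal cell corresponds to the pigment.
- Surface selenite corresponds to the trace compounds.
- The reagent blank, like the solvent blank, sees neither surface nor contents.

Both internal values would be inflated, and altered surface binding could masquerade as stalled metabolism.

Re-extraction would empty the cells, so clean them while intact. Saline alone leaves selenite attached, and phosphate removes more with little effect on organic selenium. Give both groups three cold centrifugal washes in isotonic saline with 25 mM phosphate, pH 7.5. Before comparing them, check in each group's extracts that selenite plateaus across washes and organic peaks persist.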